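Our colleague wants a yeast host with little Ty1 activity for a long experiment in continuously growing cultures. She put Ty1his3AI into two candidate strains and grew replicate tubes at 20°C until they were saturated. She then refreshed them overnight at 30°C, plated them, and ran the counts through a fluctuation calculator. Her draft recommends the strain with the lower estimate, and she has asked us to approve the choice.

The recommendation should wait, because this assay may not reflect mobility in growing cells. It treats His+ frequency as a permanent tally. In fact, reaching early stationary phase can reduce the apparent rate by a factor of about six, and the frequency slips further with doublings during regrowth. Her preferred host may simply lose His+ cells from its population faster.

She should repeat the comparison with independent 20°C cultures, inoculated at roughly 5,000 cells/mL from cells prepared at 30°C. Each strain should be collected at the same mid-exponential density, chosen from growth curves, and spread on histidine-free and rich agar with no refresh. She should verify that log2(final viable density / initial viable density) is similar for both, then compare apparent rates. Sparse colonies call for more culture volume.

Multiplying the old estimates by six would not rescue them, since that figure rests on limited evidence and could differ between her hosts. If the same strain comes out lower at two exponential harvest densities, we can approve it.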